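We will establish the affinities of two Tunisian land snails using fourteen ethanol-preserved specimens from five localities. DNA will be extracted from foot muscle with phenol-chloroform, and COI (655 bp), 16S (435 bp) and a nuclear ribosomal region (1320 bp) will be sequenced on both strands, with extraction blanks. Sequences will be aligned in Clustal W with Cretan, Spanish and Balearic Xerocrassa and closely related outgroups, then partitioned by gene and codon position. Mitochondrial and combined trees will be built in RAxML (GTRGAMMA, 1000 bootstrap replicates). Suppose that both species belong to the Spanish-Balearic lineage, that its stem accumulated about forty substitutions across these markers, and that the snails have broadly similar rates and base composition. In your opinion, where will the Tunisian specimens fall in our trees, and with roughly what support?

The Tunisian specimens should fall within the Spanish-Balearic lineage, apart from the Cretan species, with bootstrap support of roughly 95–100% for that clade in the combined tree. The mitochondrial tree should agree, with similar or slightly lower support, since COI and 16S will probably supply most of the informative changes.

Forty substitutions make a substantial stem in an alignment of about 2,400 positions. Even if later changes obscure some, nearly every bootstrap replicate will retain many sites supporting the group.

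Could the placement be a product of choosing RAxML? Methods tend to disagree when internal branches are very short, when long branches attract one another, or when unrelated lineages converge in base composition. Here the stem is long, rates and composition are similar, and the outgroups are close, so parsimony or Bayesian analysis should recover the same clade. The proposed analysis is adequate for assigning both species to this lineage. Their exact sister species, and whether they are each other's closest relatives, will depend on the shorter branches within it.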